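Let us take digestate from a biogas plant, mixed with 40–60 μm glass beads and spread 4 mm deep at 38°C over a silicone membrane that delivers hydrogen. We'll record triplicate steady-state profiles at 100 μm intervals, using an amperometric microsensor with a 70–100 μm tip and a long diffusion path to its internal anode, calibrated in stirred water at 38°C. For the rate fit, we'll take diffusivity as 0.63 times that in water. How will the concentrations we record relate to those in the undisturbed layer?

Hydrogen crosses the silicone, dissolves in the pore water and diffuses upwards, where it is either consumed or lost at the surface. A small amount enters the sensor and is oxidised. That last route matters if it depletes hydrogen outside the tip, because stirred calibration water replenishes it faster than a stagnant bead bed does.

The size of the error depends on the external diffusion resistance relative to the total. For a tip opening of radius a and an internal path of length L with similar cross-section and permeability, the ratio is roughly a/L. Even a 40 μm radius with an illustrative 1–2 mm path gives only about 2–4%, rising to roughly 3–6% at 0.63 times the diffusivity. A smaller opening reduces this further. The long internal path thus controls the current, and the 0.63 factor belongs in the rate fit without being applied to the concentrations.

On its way to the measuring point, the tip also displaces beads of nearly its own size. This blurs detail over roughly 100–200 μm, which is small against a 4 mm layer unless consumption is confined to a very thin zone. Advancing from above keeps the tip entering largely undisturbed material.

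Finally, the current is converted to concentration. Temperature is matched, but hydrogen sulfide can also reach the anode and add signal unless the sensor has a sulfide trap. Its importance depends on the digestate, although alkaline pH and loss from a thin layer both limit free H2S. Appreciable interference would appear as a current above the water zero with the hydrogen supply off, and would call for a guarded sensor.

With that zero confirmed, the recorded concentrations should closely match those in the undisturbed layer, reading at most a few percent low from sensor consumption. The stirred-water calibration can be used without a diffusivity correction.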